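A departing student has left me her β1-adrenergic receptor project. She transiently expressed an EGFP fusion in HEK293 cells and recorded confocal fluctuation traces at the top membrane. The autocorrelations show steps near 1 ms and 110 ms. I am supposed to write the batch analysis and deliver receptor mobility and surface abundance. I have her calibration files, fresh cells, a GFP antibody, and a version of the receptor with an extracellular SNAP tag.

Everything depends on what I call the 1 ms step. It is too quick for plasma membrane diffusion, which makes blinking tempting. Yet a focus some 2 µm tall extends far beyond a 10 nm membrane, so receptor on internal membranes can contribute without any free EGFP. Mislabeling it would exaggerate both the dark fraction and surface abundance.

My starting model will be:

G(τ) = (1/N)·[1 − T + T·exp(−τ/τT)]·[(1 − f)/(1 + τ/τslow) + f/((1 + τ/τfast)·√(1 + τ/(s²·τfast)))] + G∞

N is the apparent particle number, f the fast amplitude fraction, T the dark fraction, and G∞ the offset. Calibration fixes the axial-to-lateral ratio s and lateral radius w₀. I'll initialize τT at 5–10 µs and hold it well under τfast. From D = w₀²/(4τD), I expect around 0.1 µm²/s at the surface and a few to twenty inside.

The evidence covers only a couple of transiently expressed receptors, so I'll check several cells first.

1. I'll double the pinhole diameter, which is the most direct test. Diffusion times should grow. If τfast ignores the volume, I'll treat it as photophysics.
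2. I'll swap the fast term for an exponential and compare weighted residuals. Adjusted R² can favor the wrong model.
3. I'll lower the focus into the cytoplasm. This should raise f while leaving both diffusion coefficients alone.
4. I'll stain the SNAP version with an impermeant dye, which should remove most of the fast component.
5. I'll blot cytosolic and membrane fractions for GFP. Full-length protein only in the membrane fraction, without free tag, points to internal membranes.

If these agree, I'll run the batch and name the component "fast intracellular diffusion." I won't claim vesicles, since they are only inferred and the coefficients are high for their size. My surface count, (1 − f)N, will carry the caveat that it assumes equally bright species.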